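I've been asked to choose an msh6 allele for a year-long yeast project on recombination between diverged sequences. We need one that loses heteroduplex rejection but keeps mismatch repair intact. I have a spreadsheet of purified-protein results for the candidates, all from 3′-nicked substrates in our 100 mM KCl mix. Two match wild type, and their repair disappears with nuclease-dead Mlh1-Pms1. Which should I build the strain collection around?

Most people would take the top scorer and start building. But 100 mM KCl can fully conceal poor endonuclease activation, even with that nuclease-dead control, and I could spend a year misreading a repair mutant. First I'll rerun both candidates against wild type at 100 and 140 mM, storage buffers included, using identical totals for repair and direct nicking. Support for 140 mM is thin, so I'll check that wild type tolerates it. If (mutant − background)/(wild type − background) consistently sinks with salt across three experiments, that candidate is out. Survivors get a mutation-rate test before I commit.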